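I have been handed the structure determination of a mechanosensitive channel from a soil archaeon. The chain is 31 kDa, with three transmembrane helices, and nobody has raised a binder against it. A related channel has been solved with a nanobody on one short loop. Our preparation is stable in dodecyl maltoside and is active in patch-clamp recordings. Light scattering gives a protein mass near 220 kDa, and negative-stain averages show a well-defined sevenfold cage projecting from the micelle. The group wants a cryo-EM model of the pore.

My first question is what the software will align on. A lone 30 kDa chain buried in detergent offers very little. In that situation, with no binder, I would consider transplanting the relative's nanobody-binding loop and its supporting residues, then adding the nanobody and the anti-nanobody Fab, NabFab. That can hold a target more rigidly than a BRIL fusion, whose junctions may bend.

But my particle is a 220 kDa heptamer with an ordered cage outside the micelle. It carries its own alignment features, so it needs no fiducial. I will use ordinary single-particle analysis on the unmodified channel.

1. I will run gel filtration just before freezing and keep the center of the heptamer peak.
2. I will concentrate it to a few milligrams per milliliter, watching for aggregation and excess detergent.
3. I will freeze grids at several concentrations and blot times, then screen for thin ice and intact, separated particles.
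4. I will collect a pilot set, correct beam-induced motion, estimate the contrast transfer function and run 2D classification. I want both top and side views, with visible secondary structure.
5. If those look good, I will collect the full set and build an initial reconstruction without imposing symmetry.
6. I will classify in 3D to remove damaged particles and separate any distinct states, applying sevenfold symmetry only where the unsymmetrized map supports it.
7. I will refine with independent half sets and examine local resolution along the pore, since the cage may be sharper than the membrane helices.
8. I will build side chains where the density supports them, then validate the model's geometry and its fit to the map.

The relative's nanobody has no job to do in this project. I can book grid screening with the protein we already have.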